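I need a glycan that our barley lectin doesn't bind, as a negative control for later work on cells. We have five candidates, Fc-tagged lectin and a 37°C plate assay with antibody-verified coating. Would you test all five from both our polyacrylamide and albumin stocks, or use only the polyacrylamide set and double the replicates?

You'll be carrying a negative from an artificial setting into a natural one. Binding can vanish when a partner loses its supporting arrangement. A protein fragment unfolded during purification can keep a binding motif yet barely use it, possibly because local structure is lost.

Your coated sugar could equally be present but unusable, and extra replicates would only repeat the error. Your control might then bind on cells.

Use both stocks. A glycan can fail on one carrier and bind on the other, perhaps through better access, which antibody staining doesn't guarantee. Coat at about 10 µg/ml, subtract each glycan-free carrier, and test at 4°C too. Choose a candidate that stays negative throughout, then confirm it on glycosyltransferase-transfected cells against empty-vector controls.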